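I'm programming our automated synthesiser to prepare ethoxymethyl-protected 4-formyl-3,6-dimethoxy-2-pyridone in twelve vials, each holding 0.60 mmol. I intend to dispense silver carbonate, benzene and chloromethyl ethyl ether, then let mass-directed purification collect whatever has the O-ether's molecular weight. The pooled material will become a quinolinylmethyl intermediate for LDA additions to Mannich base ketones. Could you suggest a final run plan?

The expected mass arises whether the group attaches to oxygen or nitrogen, so your instrument will collect either isomer. With this pyridone, silver carbonate in benzene gives only the N-isomer, whose quinoline derivative fails in the LDA addition.

Drop the silver and switch to DMF with diisopropylethylamine, which favours oxygen about 4:1. Program each vial for 2 mL of DMF, 1.2 mmol of amine, then 1.8 mmol of chloromethyl ether, contained as a volatile carcinogen. Allow three hours at room temperature. Separate on silica with 9:1 hexanes/ethyl acetate, and pool only the O-ether, identified by its acetal carbon near 91 ppm.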